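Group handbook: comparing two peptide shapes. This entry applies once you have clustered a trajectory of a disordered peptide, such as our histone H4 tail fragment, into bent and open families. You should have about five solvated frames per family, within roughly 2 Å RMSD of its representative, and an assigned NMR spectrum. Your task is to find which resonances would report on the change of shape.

Each frame catches water in one momentary arrangement, while a spectrometer averages countless arrangements. Across five frames, that accidental variation can swamp the effect of shape.

1. Relax each peptide with PM7 inside its frozen first water shell, which preserves the conformation.
2. **Delete every water.** This matters most, because it removes the solvent scatter. The resulting underestimate of amide proton shifts largely cancels between families.
3. Run UCBShift-X or SPARTA+ first, since they are cheap and can separate states at least as well as DFT.
4. Cover more nuclei with ωB97X-D3/cc-pVDZ GIAO shieldings in COSMO (ε = 78.4). Convert with δ = σ(reference) − σ + δ(reference).
5. Score all nuclei, because atom type is a poor guide. Use S = |mean_A − mean_B| / √[(s_A² + s_B²)/2], where s is each family's standard deviation. Accept S > 3.29, meaning under 10% overlap for equally wide Gaussians.
6. Question amides that swap water for an internal hydrogen bond, since their errors may not cancel.

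Other groups report mixed results, so check step 2 by scoring a few residues both ways.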